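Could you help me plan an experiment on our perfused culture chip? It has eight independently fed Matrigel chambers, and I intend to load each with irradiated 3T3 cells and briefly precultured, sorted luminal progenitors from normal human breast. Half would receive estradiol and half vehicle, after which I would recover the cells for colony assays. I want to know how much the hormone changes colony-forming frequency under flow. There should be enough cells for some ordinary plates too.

Load your main chambers densely with progenitors only. In ordinary Matrigel wells, irradiated feeders almost double colony-forming frequency before any hormone is given, and estradiol's additional effect is small. Dense wells without them respond about twofold. That pattern comes from plates and is not the same in every lab, so run a plate reference and check the chip directly.

1. For the reference, polymerize 50 µL of phenol red-free, growth factor-reduced Matrigel per well of a 96-well plate, and seed 50,000 progenitors. Load the chip from the same sort.
2. Prepare additional wells containing those 50,000 progenitors plus 200,000 feeders. Include chambers with feeders too, holding progenitor numbers constant across the chip so that density cannot confuse the comparison.
3. Feed everything for seven days with phenol red-free SF7 containing 100 µg/mL bovine pituitary extract.
4. Change to phenol red-free SF7 with ethanol vehicle or 10 nM estradiol for seven more days. In the plate, add a feeder-free arm receiving estradiol plus 500 nM fulvestrant, which blocks the estrogen receptor and eliminates the gain.
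5. Dissociate all gels and score colonies per epithelial cell plated in identical assays. You can use feeders at this stage, since treatment is finished.
6. Divide the estradiol frequency by its matching vehicle frequency. Within either format, a higher vehicle value together with a smaller ratio in the presence of feeders indicates masking.
7. Move spare gels to estrogen-depleted medium for 48 hours, then give hormone or vehicle. Assay PGR, GREB1, H19 and ESR1 at 24 hours, and perhaps on day seven. This panel is worth trying, though its performance in these feeder-free gels is not established. Unchanged PGR and TFF1 alone do not justify discarding a culture.

Take your estimate of the response under flow from the chambers that hold progenitors alone.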